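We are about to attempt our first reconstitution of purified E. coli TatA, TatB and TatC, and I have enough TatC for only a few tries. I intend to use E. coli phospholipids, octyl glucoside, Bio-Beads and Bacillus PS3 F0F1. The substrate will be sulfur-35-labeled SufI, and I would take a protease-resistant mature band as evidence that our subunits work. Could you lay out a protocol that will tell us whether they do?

A protected band arises when F0F1 builds a proton motive force and Tat moves SufI inside the vesicle, beyond the reach of protease. With your ingredients alone, essentially none will get there, even with perfect subunits. The vesicles lack enough of the glycolipid MPIase, which may help recruit precursors. Even extracts of active membranes fail to supply enough, so obtain purified MPIase before spending any TatC.

1. Solubilize 13 mg of phospholipids in 5% octyl glucoside and stir with 200 mg of Bio-Beads.

2. Add 1 µM F0F1, 100 µg each of TatB and TatC, and 100 µg of TatA. Using 1,000 µg of TatA helps slightly. Mix at 4°C for at least three hours, take off the beads and pellet the vesicles. Prepare a batch without TatABC too.

3. Supply the MPIase, which is the step that matters most. Mix proteoliposomes 4:1 with liposomes containing enough MPIase and diacylglycerol to give 5% of each relative to final phospholipid. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores. Fuse a separate portion with diacylglycerol-only liposomes as a negative control.

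4. Add labeled SufI precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system, and hold at 37°C for 45 minutes. Include the Tat-free vesicles, a twin-lysine substrate and a protonophore reaction.

5. Treat with 0.5 mg/mL proteinase K for 20 minutes at 25°C. Digest a duplicate with detergent present. Stop the protease and run the samples beside a known fraction of input.

6. Quantify protected precursor and mature SufI together. The signal peptide can stay on after transport, so your proposed criterion could miss a success.

Expect a modest signal, roughly what inverted membrane vesicles give. If protection in the MPIase sample exceeds the negative controls and disappears with detergent, conclude that your subunits work.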